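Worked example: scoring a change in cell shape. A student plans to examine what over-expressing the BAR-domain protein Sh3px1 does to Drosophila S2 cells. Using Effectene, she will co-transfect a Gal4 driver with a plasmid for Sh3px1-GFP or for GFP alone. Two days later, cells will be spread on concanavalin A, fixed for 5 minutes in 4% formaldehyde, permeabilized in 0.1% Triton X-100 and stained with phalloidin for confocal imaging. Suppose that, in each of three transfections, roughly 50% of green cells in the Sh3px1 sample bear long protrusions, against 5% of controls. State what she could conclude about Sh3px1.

Let's start with what the two samples share. Both receive Effectene, Gal4 and GFP, and both are spread and fixed in the same way. We therefore can't blame those steps for a tenfold difference that recurs in three transfections.

Could we simply be seeing protrusions better in one sample? Sh3px1-GFP may outline thin membrane extensions more sharply than soluble GFP does. For that to explain the result, we would have to miss long protrusions in nearly half the control cells. Phalloidin gives us an independent view of the actin-rich outline in both samples, so scoring in that channel makes such a large bias unlikely.

What about retraction fibres left by cells that pull back their edges? S2 cells on concanavalin A normally form smooth, flat discs, so even these would represent a real change in shape. Live imaging would tell us how the extensions arise, but we don't need it to count them.

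She can conclude that over-expressing Sh3px1-GFP promotes long protrusions in S2 cells under these conditions, raising their frequency from about 5% to 50%. Whether endogenous Sh3px1 normally does this, and whether its BAR domain is responsible, would require knockdown and domain mutants.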